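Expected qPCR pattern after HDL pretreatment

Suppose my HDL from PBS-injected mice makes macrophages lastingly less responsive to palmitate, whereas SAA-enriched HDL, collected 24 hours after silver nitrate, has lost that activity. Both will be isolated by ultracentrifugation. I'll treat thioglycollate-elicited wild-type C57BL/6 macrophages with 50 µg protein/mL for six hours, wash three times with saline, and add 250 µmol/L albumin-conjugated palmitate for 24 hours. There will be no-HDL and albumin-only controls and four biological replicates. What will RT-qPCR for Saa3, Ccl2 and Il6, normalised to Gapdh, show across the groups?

Your HDL brings more than its intended activity into the well. Ultracentrifugation leaves concentrated salt, which routine dialysis removes, while SAA or contaminating endotoxin could stimulate macrophages directly. However, HDL-bound SAA is much less stimulatory than lipid-free SAA, and three washes should leave little soluble material. Some particles may stay on the cell surface, but they would need substantial activity to push expression well above palmitate alone, which I wouldn't expect. HDL-pretreated wells given only albumin would check this. The washes also make it unlikely that leftover HDL simply sequesters the palmitate.

Albumin can carry endotoxin and extract cellular lipids. With a low-endotoxin, fatty-acid-free preparation and matched albumin and solvent in the controls, this should mainly affect the shared baseline without reordering your groups.

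Palmitate can also injure cells and shift glycolytic genes, including Gapdh. At 250 µmol/L, properly complexed, any shift is likely to be small beside a several-fold inflammatory response. Check viability and raw Gapdh Ct values at equal RNA input, since a consistent difference approaching one cycle would warrant another reference gene.

Given your premise, I expect Saa3, Ccl2 and Il6 to be lowest with albumin alone and clearly induced by palmitate without HDL. Pretreatment with HDL from PBS-injected mice should reduce all three, though probably not completely to baseline. Pretreatment with SAA-enriched HDL should leave them near the palmitate-only level and above the control-HDL group. The fold changes will differ among genes, and the SAA protein you add cannot itself register as Saa3 mRNA.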